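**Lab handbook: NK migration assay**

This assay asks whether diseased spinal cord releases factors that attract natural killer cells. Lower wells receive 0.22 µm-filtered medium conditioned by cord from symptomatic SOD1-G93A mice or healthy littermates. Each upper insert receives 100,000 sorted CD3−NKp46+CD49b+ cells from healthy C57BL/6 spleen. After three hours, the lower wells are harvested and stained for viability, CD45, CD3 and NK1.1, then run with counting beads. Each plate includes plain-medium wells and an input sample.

Use the ordinary CD45+CD3−NK1.1+ gate for this assay.

That gate becomes ambiguous when the cells come from diseased cord itself. In symptomatic SOD1-G93A tissue, it can collect microglia and CD45-high F4/80+ myeloid cells, and increased microglial Klrb1c suggests that they really make NK1.1. Its growth then cannot be credited to NK cells or other innate lymphoid cells. Not all laboratories agree, so check with CX3CR1, F4/80 and NKp46 if you ever analyze dissociated cord.

Here, the cord contributes only filtered medium. Every cell in the well comes from the sorted NK preparation, so lineage is already settled.

1. Gate single, live CD45+ events. Dead cells bind antibody nonspecifically, and doublets distort counts.
2. Draw the CD3−NK1.1+ gate on the input sample and copy it to all wells. A shared boundary keeps conditions comparable.
3. Calculate migrated cells as gated events × beads added ÷ bead events. This corrects for differences in the volume acquired.
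4. Divide by the 100,000 cells loaded and multiply by 100. Percent migration is easier to compare across plates.
5. Subtract the plain-medium percentage, because some cells cross without an attractant.
6. Compare viability between conditions, because a medium that kills cells can look less attractive.
7. Average replicate wells for each cord donor before comparing genotypes. The mouse is the independent unit, and treating wells as independent overstates precision.

Report the result as NK cell migration toward conditioned medium. No additional lineage stains are required.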